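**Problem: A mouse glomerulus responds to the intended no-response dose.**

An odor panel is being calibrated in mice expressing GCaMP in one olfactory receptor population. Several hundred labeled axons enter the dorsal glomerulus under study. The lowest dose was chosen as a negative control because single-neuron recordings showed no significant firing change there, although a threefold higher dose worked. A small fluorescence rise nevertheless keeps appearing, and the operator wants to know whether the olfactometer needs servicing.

**Likely cause:** The response may be real. A slight rate increase is buried in each neuron's spontaneous activity, but the glomerulus combines hundreds of axons on every presentation. Even an averaged set of electrode recordings samples far fewer cells. This difference can outweigh the indicator's limitations, so the electrode null does not qualify the dose as a blank.

**What to do:**

1. Use the confidence interval of the spike response as an upper bound. Extend the dose-response curve downward to choose a plausible rate increase, Δr, within it.
2. Measure σ, the standard deviation of firing rate across trials. For Poisson firing, use √(r/T), with baseline rate r and counting window T.
3. Calculate detectability for N labeled axons as d′ = Δr√N/σ. As an illustration, 4 Hz baseline firing over one second gives σ = 2 Hz. An increase of 0.3 Hz then yields 0.15 for one cell and 3 for 400.
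4. Expect a small terminal signal if this value is favorable and a slightly stronger dose clearly drives spikes. Allow for losses from optical noise and correlated firing, including fluctuations shared through breathing.
5. Extract ΔF/F from the whole labeled glomerulus, and average presentations within each mouse.
6. Use fresh solvent through the same delivery path as the negative control. Confirm that the odor signal exceeds it and increases with dose. If possible, check the postsynaptic mitral or tufted cells too. If solvent produces the same rise, investigate contamination, airflow and movement.

**Limits:** Evidence for better detection is narrow and comes from flies, with pooling the likely but untested explanation. Find the mouse threshold by diluting further on your own equipment. If the panel is later used to assess a treatment, obtain spike dose-response curves as well, because presynaptic inhibition, synapse number and calcium regulation can alter terminal signals without altering receptor sensitivity.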